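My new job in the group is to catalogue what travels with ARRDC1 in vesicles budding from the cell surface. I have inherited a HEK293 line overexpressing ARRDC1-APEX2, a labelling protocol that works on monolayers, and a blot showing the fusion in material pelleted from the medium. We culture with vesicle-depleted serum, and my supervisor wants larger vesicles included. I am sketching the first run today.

The tempting move is to pipette the reagents into the dish and purify vesicles later. I would probably get well-labelled cells and an empty vesicle lane, however much I concentrated afterwards. The vesicles may simply be too dilute, though the cause is unsettled. So I will pellet first and label second.

After 48 hours I will draw off the medium and spin it at 300 × g for 10 minutes and 2,000 × g for 20. Leaving out the 10,000 × g spin keeps the larger vesicles. Tenfold ultrafiltration and polymer precipitation will give me a pellet, which must stay unlysed and in place through 30 minutes in 500 µM biotin-phenol and one minute in 1 mM H2O2. I will quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, keeping them in the RIPA too.

I cannot assume this works for every fusion, so a second pellet gets no peroxide. If my sample clearly outshines it on a streptavidin blot, both go onto beads, letting me separate candidate cargo from precipitated contaminants.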